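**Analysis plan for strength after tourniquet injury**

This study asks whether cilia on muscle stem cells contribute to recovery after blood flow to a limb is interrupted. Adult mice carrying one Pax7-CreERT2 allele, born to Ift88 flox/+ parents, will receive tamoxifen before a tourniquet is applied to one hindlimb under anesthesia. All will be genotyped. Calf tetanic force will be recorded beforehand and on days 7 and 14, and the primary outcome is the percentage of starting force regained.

The reference group will be restricted to Ift88 +/+ littermates with the same Cre and tamoxifen exposure. The primary estimate will be their mean recovery minus that of flox/flox mice.

Flox/+ animals will be classed as partial loss, since one deleted allele can leave fewer stem cells ciliated and compromise regeneration. Adding them to the reference would pull the estimate toward zero. Because evidence for their deficit is sparse and may not apply after ischemia, we will report their difference from +/+ mice with a confidence interval, keeping them apart regardless of significance.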